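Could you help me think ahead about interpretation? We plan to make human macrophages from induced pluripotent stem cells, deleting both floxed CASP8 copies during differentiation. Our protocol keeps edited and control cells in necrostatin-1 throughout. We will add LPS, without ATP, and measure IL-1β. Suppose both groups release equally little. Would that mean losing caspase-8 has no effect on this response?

That result would leave the question open. In mouse marrow macrophages lacking caspase-8, necrostatin-1 suppresses ATP-independent IL-1β secretion. The same masking is a risk in your human cells, and your design cannot reveal it.

The drug may also be unnecessary. Mouse flox/flox marrow with a myeloid Cre can produce deficient macrophages in 100 ng/mL M-CSF without rescue. Results differ between labs, however, and human cultures may behave differently.

Differentiate both groups with and without necrostatin-1. Count viable cells, then confirm deletion by PCR and immunoblot in the finished macrophages, because undeleted cells can take over whenever gene loss harms survival. Measure LDH at rest and after LPS alongside IL-1β.

If caspase-8 persists, do not interpret the culture as a knockout. If cells survive only with the drug, restrict your conclusion to RIPK1-inhibited cells. If well-deleted, viable cells secrete more than controls only when the drug is absent, conclude that it masked the phenotype. Report no effect under these conditions only if verified, untreated knockouts also match their controls.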